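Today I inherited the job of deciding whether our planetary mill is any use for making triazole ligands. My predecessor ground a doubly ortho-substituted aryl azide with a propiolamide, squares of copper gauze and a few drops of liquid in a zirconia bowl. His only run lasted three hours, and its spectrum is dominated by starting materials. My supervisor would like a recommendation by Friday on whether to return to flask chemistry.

Ordinarily I would reject the gauze on that spectrum, but a short run without reductant can conceal most of the achievable yield. Odd as it feels with copper metal, I need one equivalent of sodium ascorbate and more time. After checking the azide's heat and impact stability and excluding residual sodium azide, I will run bowls with and without ascorbate, measuring conversion against an NMR standard at 3, 6 and 8 h, and later if it is still climbing. Precedent is slim and timings may differ between mills, so those curves will decide.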